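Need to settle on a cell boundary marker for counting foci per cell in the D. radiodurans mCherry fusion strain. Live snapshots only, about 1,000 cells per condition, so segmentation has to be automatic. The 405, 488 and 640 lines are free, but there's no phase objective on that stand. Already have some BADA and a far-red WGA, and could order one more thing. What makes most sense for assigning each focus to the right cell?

Order a membrane dye. D. radiodurans lives as pairs and tetrads, so assigning foci depends on seeing the shared septa. A 30-minute BADA pulse leaves those essentially dark, which would merge sisters, and WGA is too bulky to reach them reliably. I'd try a membrane-permeant green dye such as MitoTracker Green, first testing that it shows septa in your strain.

1. Grow cells in TGY and stain at 30 °C, starting with about 200 to 500 nM dye for 15 minutes.
2. Wash in PBS, mount on agarose and image promptly.
3. Take short z-stacks at 0.3 µm spacing, recording mCherry first and then the membrane at 488 nm. Check bleed-through with stained wild type.
4. Segment the midplane with Cellpose, retraining on a few corrected fields. Count compartments as separate cells only when the septum is complete.
5. Assign foci to masks, flag those on boundaries, and exclude vertically stacked cells. Check about 100 cells by eye for merged sisters.

While you wait, you could try 250 µM BADA for a full generation, roughly two to three hours, but septa may still stay dark. Avoid Nile Red and FM 4-64, which would contaminate the mCherry channel. Adding Hoechst on the 405 line helps flag merged cells, but image it last.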